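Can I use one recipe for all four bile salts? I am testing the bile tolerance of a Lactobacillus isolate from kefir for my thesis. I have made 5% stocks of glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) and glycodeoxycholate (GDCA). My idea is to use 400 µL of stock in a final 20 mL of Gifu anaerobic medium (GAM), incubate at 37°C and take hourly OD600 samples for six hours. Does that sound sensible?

Your recipe gives 0.1%, which suits three of them. For GDCA, use 200 µL of stock plus 200 µL of the stock solvent, giving 0.05%.

The reason is physical. At 0.1% GDCA, a GAM culture can stiffen little by little until you cannot take a proper sample, even though it seemed perfect when you made it. Once thickening begins, the numbers could be too high or too low by any amount. You cannot blank that away, and switching to colony counts still leaves you sampling a gel.

You might expect TDCA to do likewise, since both are built on deoxycholate, but it can be followed at 0.1%. Having bile salt hydrolase does not automatically change that.

Here is how I would proceed.

1. Prepare inoculated and uninoculated tubes of each condition and keep them at 37°C for the full six hours. Check hourly that they run when tilted and pipette cleanly. The solidification evidence is anecdotal and may not apply to other broths, so confirm 0.05% with your own materials.
2. Reject any condition that thickens and try a weaker one. If the uninoculated tube also sets, look to the medium. Otherwise, bacterial acid or hydrolysis is a plausible cause.
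3. Run the assay alongside a culture without bile. Correct every reading with its own blank, divide treated by control at the same hour, and multiply by 100. People call this survival, but only plating will tell you whether cells died.
4. To say which salt is most toxic, also run all four at about 1 mM. Your reduced GDCA dose is already close to that.
5. If your thesis needs GDCA at 0.1% or higher, measure a minimum inhibitory concentration on MRS agar. Span about 0.1–0.75% and incubate anaerobically for five days.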